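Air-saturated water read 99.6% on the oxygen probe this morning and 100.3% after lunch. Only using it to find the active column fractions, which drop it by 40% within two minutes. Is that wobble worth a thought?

No, a shift of 0.7 percentage points is normal for an oxygen probe, and small temperature changes alone can cause it. Your active fractions give a drop more than fifty times larger, in minutes rather than hours, so carry on screening with your usual daily calibration.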